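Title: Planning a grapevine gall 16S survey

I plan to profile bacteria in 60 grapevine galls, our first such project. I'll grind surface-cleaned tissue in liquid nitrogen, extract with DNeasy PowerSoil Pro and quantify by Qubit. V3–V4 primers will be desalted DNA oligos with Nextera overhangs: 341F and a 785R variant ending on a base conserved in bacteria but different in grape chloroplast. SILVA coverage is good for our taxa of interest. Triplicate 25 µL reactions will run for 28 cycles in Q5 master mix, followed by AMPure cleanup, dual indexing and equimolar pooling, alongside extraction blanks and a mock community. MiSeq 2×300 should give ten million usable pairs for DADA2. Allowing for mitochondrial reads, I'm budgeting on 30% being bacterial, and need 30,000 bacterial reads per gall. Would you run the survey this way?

Ten million pairs across 60 galls gives roughly 165,000 each, a little less after controls, so I need about 18 to 20% of reads to be bacterial. The budgeted 30% leaves a reasonable margin, provided host amplification really is suppressed. Ground gall will yield mostly plant DNA, with many plastid genomes per cell, and neither Qubit nor equimolar pooling distinguishes host from bacteria.

Grape polyphenols could inhibit PCR, but PowerSoil Pro is designed to remove such compounds, so I would keep the extraction. Primer coverage has been checked, blanks address reagent contamination, and 2×300 reads overlap adequately for V3–V4. Mitochondrial reads are already in the budget, although their share is still an estimate.

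That leaves chloroplast exclusion, which rests on one mismatch at the primer's 3′ end. This works when the polymerase stalls at an unpaired terminal base. Q5, however, has a proofreading exonuclease that removes such bases, and ordinary desalted oligos have no protection against it. Once trimmed, the primer pairs with chloroplast DNA and extends, and the product amplifies efficiently thereafter, although results differ between labs on how far proofreading restores chloroplast amplification. Plastid amplicons are too similar in length for AMPure to remove. If bacteria fell to 5% of reads, as a rough illustration, each gall would yield only about 8,000.

Would the controls warn me? The mock community and blanks contain no grape DNA, so both could look perfect while the galls produced strong bands consisting mostly of host sequence. The SILVA check likewise assumes that the primer stays intact.

I am fairly confident that the plan risks losing most of its chloroplast discrimination, though less sure how far bacterial yield would fall. I would keep Q5 but order the 785R variant with phosphorothioate bonds at its last three or four 3′ linkages to resist trimming. Because protection may be incomplete and bacterial loads vary, I would then shallowly sequence a few representative galls, proceeding with all 60 once their bacterial fractions sit comfortably above 20%.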